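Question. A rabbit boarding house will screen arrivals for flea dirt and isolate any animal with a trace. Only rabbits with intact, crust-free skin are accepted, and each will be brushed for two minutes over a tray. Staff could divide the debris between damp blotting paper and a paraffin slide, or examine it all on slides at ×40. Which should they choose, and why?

Model answer. The obvious objection, that blood from wounds could stain the paper, carries little weight because these rabbits have intact skin.

More important is that the smallest detectable amount triggers action. Magnification does not guarantee that a rare object will be noticed. A fragment surrounded by litter is probably easier to overlook than the patch of colour it makes on dissolving.

Here the fragment is flea dirt and the litter is scurf and bedding dust, so slides alone might admit lightly affected rabbits as clear. Paper finds more positives than microscopy in halved dog brushings, although that is only grounds for suspicion in rabbits.

Staff should divide the debris before wetting it. Half goes on white blotting paper with three drops of water, to be tapped clean and read for reddish halos after drying for ten minutes. Half is scanned in paraffin. Either positive means isolation. Logging the results separately should show whether paper has the same advantage in rabbits.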